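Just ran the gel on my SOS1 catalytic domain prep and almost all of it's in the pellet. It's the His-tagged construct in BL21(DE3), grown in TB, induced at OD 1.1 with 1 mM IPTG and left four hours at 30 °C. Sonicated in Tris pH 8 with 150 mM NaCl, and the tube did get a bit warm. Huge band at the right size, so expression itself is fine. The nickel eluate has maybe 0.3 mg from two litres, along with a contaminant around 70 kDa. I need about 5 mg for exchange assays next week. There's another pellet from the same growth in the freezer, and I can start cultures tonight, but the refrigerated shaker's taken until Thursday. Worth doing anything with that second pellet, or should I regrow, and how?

Regrow tonight, and use the second pellet only as a backup. Late, strong induction at 30 °C probably made SOS1 faster than it could fold. Warm sonication may have added to that, but gentler lysis is unlikely to turn 0.3 mg into 5.

You don't need the refrigerated shaker if the room is around 20 to 23 °C. Set up a starter tonight, then grow four litres tomorrow at 37 °C to OD 0.5 to 0.6. Cool the flasks in ice water for 10 to 15 minutes, add 0.1 mM IPTG and shake for about 16 hours with the heating off. Closed shakers run warm, so check with a thermometer in a flask of water. Book Thursday anyway for an 18 °C repeat.

Lyse in 5 to 10 mL per gram of 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP, with lysozyme and EDTA-free protease inhibitors. Sonicate in ice water, five seconds on and fifteen off, staying below 10 °C. Try this on a gram of the frozen pellet while the cultures grow, and compare equivalent amounts of supernatant and pellet on a gel. If much more is soluble, heating was a problem and the rest is worth purifying. Otherwise leave it, since refolding is a poor bet on your deadline.

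The 70 kDa band is probably DnaK, which binds poorly folded protein, or the nickel-binding host protein ArnA. A column wash with 5 mM ATP, 10 mM MgCl2 and 100 mM KCl often removes DnaK, and using only 1 to 2 mL of resin reduces background. Follow with gel filtration to remove aggregates and ATP.

If 18 °C also fails, try chaperone coexpression or an MBP fusion, and borrow protein for next week. Keep today's 0.3 mg for piloting the exchange assay, which may show that you need less than 5 mg.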